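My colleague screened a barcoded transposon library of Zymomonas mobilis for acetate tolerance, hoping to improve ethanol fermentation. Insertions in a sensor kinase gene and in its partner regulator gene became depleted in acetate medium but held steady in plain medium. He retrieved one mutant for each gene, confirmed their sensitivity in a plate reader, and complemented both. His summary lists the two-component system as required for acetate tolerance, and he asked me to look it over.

The work supports saying that disrupting either gene causes sensitivity. However, each library member carries one insertion, so even perfect agreement among barcodes does not test a cell designed to lack both proteins. The remaining kinase might phosphorylate the wrong regulator, or the remaining regulator might become stuck on. Either could cause sensitivity, and complementation would cure it simply by supplying a partner.

I recommended making unmarked, in-frame deletions of each gene and, above all, of both together. He should grow these beside the parent, with and without acetate, including empty-vector controls and strains complemented at near-native levels.

If the double is sensitive and the gene pair rescues it, his summary stands. If its confidence interval rules out a meaningful growth penalty, the system is dispensable at that acetate concentration. He should then put each gene back alone to see whether sensitivity returns, and check whether the original transposons altered neighbouring transcription.

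There is too little evidence to say how often single mutants mislead in this way, but this one comparison could reverse his conclusion.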